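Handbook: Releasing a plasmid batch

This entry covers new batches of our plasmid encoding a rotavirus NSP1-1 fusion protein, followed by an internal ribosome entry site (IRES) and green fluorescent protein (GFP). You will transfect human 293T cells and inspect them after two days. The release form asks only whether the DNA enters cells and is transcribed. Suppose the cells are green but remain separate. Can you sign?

1. Read what the form asks, because that determines whether fusion matters. Unfused cells mislead when used to judge protein activity: in 293T cells, two species I NSP1-1 proteins fuse weakly alone but undetectably from IRES-GFP constructs. This form makes no claim about activity.
2. Look for green cells as usual. GFP is translated from the plasmid's transcript, so it demonstrates uptake and transcription, whatever lies behind those missed fusions.
3. Record the fluorescence and sign the release, since both requirements are met.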